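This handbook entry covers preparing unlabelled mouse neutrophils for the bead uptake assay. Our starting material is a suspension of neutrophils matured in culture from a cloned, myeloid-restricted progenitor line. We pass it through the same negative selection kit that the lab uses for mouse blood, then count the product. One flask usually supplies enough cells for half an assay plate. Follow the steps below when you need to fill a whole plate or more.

1. Confirm the source of the cells. In mouse blood, attached platelets often lower neutrophil recovery during negative selection, and depleting the donor's platelets can help. These cultures contain no platelets, so that loss cannot occur.
2. Divide the cells required by the usual yield per flask, and round up. Growing more flasks is the right way to scale this preparation.
3. Run the kit as directed, without antiplatelet treatment, because it would have nothing to act on.
4. Check purity and count viable cells, so that every well receives the same number.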